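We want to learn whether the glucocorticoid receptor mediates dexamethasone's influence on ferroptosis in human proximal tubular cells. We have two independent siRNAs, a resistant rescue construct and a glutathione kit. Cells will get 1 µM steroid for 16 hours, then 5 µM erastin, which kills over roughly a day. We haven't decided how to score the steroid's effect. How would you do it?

Off-target silencing is the familiar worry, and your second siRNA and rescue construct take care of it. The harder issue is assigning one score to something that develops over many hours. A quick effect can be overtaken by a slower, contrary one. Fly gut cells whose fat export is stopped by blocking dynamin first accumulate droplets and then lose them, perhaps because uptake eventually suffers too.

For you, the first effect is extra death, and a late score would leave the receptor's role in it untested. Dexamethasone can sensitise these cells at 16 hours yet protect them at 24. It lowers glutathione, but also raises ferritin and reduces labile iron, which probably explains the turnaround. The evidence is limited to one line.

First locate both phases with control siRNA, sampling from initial death to extensive death in vehicle-pretreated wells. Then, for each siRNA and time, divide the annexin V/7-AAD double-negative fraction with steroid plus erastin by that with vehicle plus erastin. Keep those ratios separate, since averaging could cancel them. Add ferritin heavy chain and FerroOrange iron measurements to your glutathione assay in each phase. Expect knockdown to remove late protection and blunt ferritin induction, and let the early samples tell you whether sensitisation also needs the receptor.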